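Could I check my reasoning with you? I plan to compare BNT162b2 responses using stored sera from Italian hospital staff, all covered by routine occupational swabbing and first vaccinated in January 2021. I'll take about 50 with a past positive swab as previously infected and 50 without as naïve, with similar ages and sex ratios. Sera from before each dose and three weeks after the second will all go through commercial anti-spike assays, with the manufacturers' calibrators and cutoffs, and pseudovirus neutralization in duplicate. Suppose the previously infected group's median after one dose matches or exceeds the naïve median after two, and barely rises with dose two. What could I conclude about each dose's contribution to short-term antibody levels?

Let's draw two lines, one per group, through three points: baseline, just before dose two, and three weeks after it. Our first question is whether the naïve line really represents naïve people, since swabbing can miss silent infections. With routine occupational testing, we might roughly expect a handful among 50. That would shift the median by a few ranks, whereas primed people would have to approach half the group to dominate it. They would also tend to raise the naïve median, making it harder for the previously infected group to match. So missed infections are an unlikely explanation, and our baseline anti-spike results will identify most of them anyway.

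Next we look at the flat part of the previously infected line. Could that be the assay's ceiling? These sera can exceed commercial measuring ranges, but such results are flagged and resolved by routine dilution. With in-range readings and neutralization titres that level off too, we can accept the plateau as real.

We could then conclude that, in previously infected staff, the first dose produces nearly all the measured short-term rise, reaching levels at least as high as two doses produce in naïve staff, and that a second dose at this interval raises them little further. In naïve staff, the paired samples give us each dose's contribution, most likely a moderate response to the first and a substantial boost from the second. That conclusion concerns circulating antibody over these weeks, and leaves durability and clinical protection unmeasured.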